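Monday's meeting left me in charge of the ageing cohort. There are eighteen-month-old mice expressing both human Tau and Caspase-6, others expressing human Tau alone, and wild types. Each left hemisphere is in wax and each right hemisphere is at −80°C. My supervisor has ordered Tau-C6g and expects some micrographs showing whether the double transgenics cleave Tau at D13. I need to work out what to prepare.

Micrographs won't settle this. Tau-C6g stains paraffin sections from wild-type mice although their Tau lacks the epitope, so all the labelling could be something else, however clean my no-primary slides look. I need a denaturing western blot with known cleaved material on it.

1. I'll homogenize frozen tissue from all three genotypes in RIPA with protease and phosphatase inhibitors.
2. My standard will be about 200 ng of recombinant human Tau plus 330 ng of active Caspase-6, held at 37°C for one and four hours. I'll keep undigested controls.
3. I also need to know whether the antibody sees cut Tau from brain. Five minutes at 95°C and a spin will clear endogenous caspases from a human Tau lysate while leaving Tau soluble. I'll acetone-precipitate the supernatant, resuspend it in caspase buffer, and digest 100 µg identically.
4. These controls go on SDS-PAGE next to about 20 µg of each lysate. After transfer, I'll apply Tau-C6g overnight at 4°C, at a dilution that picks up digested but not intact recombinant Tau. A light-chain-specific secondary will avoid the mouse heavy chains running near Tau.
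5. I'll probe sister blots for total Tau and with Tau12, whose epitope at residues 9–18 spans the cut. Losing Tau12 while keeping total Tau would support N-terminal cleavage in my digests.

I'll call a mouse positive only for a Tau-sized band absent from wild-type brain and undigested recombinant Tau. To blame Caspase-6, I also need more signal than the Tau-only animals give.

No band means no verdict, particularly if my brain digest is negative too. Tau-C6g can miss cleaved brain Tau, perhaps through masking by modifications, though that is untested. The evidence is thin and detection in vivo is unproven. I'd return to sections only with conditions that leave wild types blank and let preadsorption abolish the signal.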